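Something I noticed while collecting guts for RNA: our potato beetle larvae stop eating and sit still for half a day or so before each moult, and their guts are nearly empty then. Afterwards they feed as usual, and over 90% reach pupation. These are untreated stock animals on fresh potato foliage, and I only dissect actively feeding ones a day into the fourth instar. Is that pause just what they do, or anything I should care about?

That's just what they do. Larvae stop feeding and largely empty the gut before each moult while they form a new cuticle, including the foregut and hindgut linings. With feeding resuming and over 90% pupating, your stock sounds healthy.

Taking active feeders a day into the fourth instar already avoids the pause and its changes in gut gene expression, so carry on as you are and give that timing in your methods.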